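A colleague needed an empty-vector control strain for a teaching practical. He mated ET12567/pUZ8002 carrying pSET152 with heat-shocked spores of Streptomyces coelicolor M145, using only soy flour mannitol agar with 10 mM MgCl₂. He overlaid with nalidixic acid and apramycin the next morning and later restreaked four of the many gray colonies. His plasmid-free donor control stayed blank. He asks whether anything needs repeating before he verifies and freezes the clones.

Nothing needs repeating. Relying on one agar and one donor is risky for an isolate with no established protocol, because soy flour mannitol may give no exconjugants at all. In that situation, it is worth running casein starch agar in parallel, trying a methylating donor and rescuing late, shiny colonies.

His recipient, however, is M145, a standard laboratory strain for which this medium and donor are well established. It also restricts methylated DNA, so ET12567/pUZ8002 is the appropriate choice, and S17-1 would be expected to do worse. He already has more candidates than he needs, and the blank control supports the selection. Screening further media would take time without changing his next step.

He should finish in the ordinary way. He can purify single colonies on apramycin and nalidixic acid to remove remaining donors, amplify both integration junctions, and check that the empty attachment site no longer amplifies, with parental DNA as the comparison. Clones that pass can be grown for spores and frozen in glycerol for the class.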